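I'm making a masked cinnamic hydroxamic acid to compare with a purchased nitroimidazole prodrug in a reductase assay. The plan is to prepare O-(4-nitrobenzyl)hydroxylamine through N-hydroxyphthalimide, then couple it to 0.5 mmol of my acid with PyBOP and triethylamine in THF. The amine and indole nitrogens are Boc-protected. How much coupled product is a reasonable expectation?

Building the mask into a reagent beforehand works only when that reagent holds together until coupling, and close relatives can differ in this. Among these prodrugs, the one to watch is the 1-methyl-2-nitroimidazol-5-ylmethyl hydroxylamine. Its unexplained instability means that mask is better attached by alkylating a finished hydroxamic acid.

Your nitroimidazole compound comes ready-made, however. The only alkoxyamine you will prepare is the nitrobenzyl one, which couples well under exactly the conditions you describe, and the route guarantees attachment through oxygen. Go ahead with PyBOP and triethylamine in THF, and expect about 60–90%, or 0.30–0.45 mmol, before removing the Boc groups.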